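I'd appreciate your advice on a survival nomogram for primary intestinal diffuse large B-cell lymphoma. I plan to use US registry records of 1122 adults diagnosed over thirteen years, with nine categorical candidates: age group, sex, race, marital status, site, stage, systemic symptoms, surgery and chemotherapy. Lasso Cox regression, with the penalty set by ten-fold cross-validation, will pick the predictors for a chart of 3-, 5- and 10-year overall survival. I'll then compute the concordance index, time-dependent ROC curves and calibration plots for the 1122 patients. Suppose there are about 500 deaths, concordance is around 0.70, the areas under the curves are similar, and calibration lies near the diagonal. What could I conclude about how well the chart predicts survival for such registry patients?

Because you will select, fit and score the model on the same patients, its performance will be somewhat optimistic, and the question is by how much. That depends mainly on the number of deaths relative to the number of candidate coefficients. Nine categorical variables probably require 15 to 20 coefficients, giving roughly 25 to 35 deaths for each, and the lasso penalty further restrains fitting to noise. I would expect optimism of roughly 0.01 to 0.02 in concordance, which would leave the interpretation unchanged. Bootstrapping the whole procedure would give you a corrected figure to report. Calibration in the fitting data tends to look good by construction, but with this many deaths the predictions should need only slight shrinkage.

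You can conclude that the chart has moderate discrimination and should be reasonably calibrated for patients like those in this registry. Given a comparable pair, it will assign the higher risk to the one who dies first about 70% of the time. That is useful for risk grouping and approximate 3-, 5- and 10-year survival estimates.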